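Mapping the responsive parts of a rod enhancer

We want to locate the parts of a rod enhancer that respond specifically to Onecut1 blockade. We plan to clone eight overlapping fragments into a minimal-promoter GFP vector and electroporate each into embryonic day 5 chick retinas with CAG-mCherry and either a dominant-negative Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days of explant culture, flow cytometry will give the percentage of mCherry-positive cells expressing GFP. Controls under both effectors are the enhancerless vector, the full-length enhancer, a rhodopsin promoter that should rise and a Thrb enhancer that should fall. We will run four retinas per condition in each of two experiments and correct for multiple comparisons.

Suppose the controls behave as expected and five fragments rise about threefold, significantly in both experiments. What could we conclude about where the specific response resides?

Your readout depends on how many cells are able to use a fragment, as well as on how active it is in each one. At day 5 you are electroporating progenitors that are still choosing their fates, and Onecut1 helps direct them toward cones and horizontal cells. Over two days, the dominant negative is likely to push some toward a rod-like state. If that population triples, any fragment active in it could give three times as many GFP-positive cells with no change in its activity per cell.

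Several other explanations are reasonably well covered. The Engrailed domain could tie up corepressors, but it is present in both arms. Gating on mCherry handles much of the variation in electroporation, and replication makes chance unlikely. But would any working enhancer rise with this fusion, even one that has nothing to do with rods? A broad change in transcription or differentiation could do that, and none of your controls would reliably show it. The enhancerless vector may sit so far below the gate that tripling its output adds almost no positive cells. Rhodopsin is expected to rise anyway, and direct repression of Thrb could mask a general lift.

Five similar threefold rises could therefore all be background, however small their p-values, and you could not yet say where the specific response resides. Add an enhancer from an unrelated retinal cell type, such as bipolar cells, in the same backbone under both effectors, checking that it gives countable signal at harvest. Call a fragment specifically responsive only if its fold change clearly exceeds that reference in both experiments. Whether it responds directly or through a shift toward rods can wait until it has passed that test.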